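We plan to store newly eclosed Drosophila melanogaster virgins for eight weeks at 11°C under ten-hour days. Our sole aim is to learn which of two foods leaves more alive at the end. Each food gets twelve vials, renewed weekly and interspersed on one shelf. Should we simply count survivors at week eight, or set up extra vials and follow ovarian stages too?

Most people would worry about food drying out, but weekly renewal covers that.

What catches my eye is the lengthy exposure, because responses can fade under a persistent or repeated challenge. A second laboratory stress test, for example, may stop making people ruminate, possibly through familiarity. In flies kept like yours, yolk occurs in about half at one to two weeks, dips near three, and returns in half by six to nine. Deep arrest is temporary, and its timing needs locating for each strain whenever a conclusion depends on it.

Yours doesn't. Your females may well resume making yolk, but any effect of that on survival is part of the storage outcome you're measuring. Just count the living at week eight, calculate the surviving fraction per vial, and compare foods using vials as replicates.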